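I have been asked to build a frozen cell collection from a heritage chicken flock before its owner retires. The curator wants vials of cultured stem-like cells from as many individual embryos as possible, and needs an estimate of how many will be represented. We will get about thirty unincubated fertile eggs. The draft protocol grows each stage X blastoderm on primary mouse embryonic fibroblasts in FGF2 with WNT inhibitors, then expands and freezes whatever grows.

The primary fibroblasts would decide the size of this collection. In this medium, chicken cells mostly differentiate on them, leaving perhaps three embryos represented. Inactivated STO feeders should give colonies from most of the thirty, so I will use those, with both IWR-1 and XAV-939 and 4 ng/mL FGF2. Evidence across breeds is thin, so I will rehearse on spare eggs before promising a number. Because the cultures last only several passages, I will freeze early and test a thaw. I cannot promise that these vials could restore the flock.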